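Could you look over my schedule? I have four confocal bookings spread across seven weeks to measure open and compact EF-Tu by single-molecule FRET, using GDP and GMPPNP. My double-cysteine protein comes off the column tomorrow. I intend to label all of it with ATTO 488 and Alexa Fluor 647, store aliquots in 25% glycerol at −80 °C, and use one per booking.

Label a small batch shortly before each booking instead, ideally from recently purified protein. Keep the working portion on ice in the dark, and freeze only a backup. Even flash-frozen in glycerol, labeled EF-Tu sometimes thaws with an extra population at efficiency 0.9–1, which you could count as compact.

At your first booking, record never-frozen replicates with each nucleotide. Always incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, then dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA.

Start every later session with GDP, whose mostly open population exposes false high FRET. Select doubly labeled molecules and calculate the fraction above 0.9. If it exceeds your reference by more than the fresh replicates vary, relabel. Confirm that GMPPNP still favors compaction.

Test every backup you thaw, because the problem is unpredictable. This advice rests on practical observation, and unfrozen shelf life is unknown, so let the controls decide. Include two purifications and at least three measurements.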